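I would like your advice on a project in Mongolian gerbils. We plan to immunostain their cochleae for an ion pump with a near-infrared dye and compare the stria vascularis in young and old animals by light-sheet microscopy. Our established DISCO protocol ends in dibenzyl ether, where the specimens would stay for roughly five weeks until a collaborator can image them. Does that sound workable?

Your images will sum real label and background gained during storage. In pigmented mice, stained cochleae almost always develop nonspecific far-red and near-infrared strial fluorescence after over one to two weeks in dibenzyl ether, and it can dominate the label. Solvent exposure is a better candidate than priming by earlier steps, with either pigment-linked autofluorescence or accumulated dye possibly supplying the light. Gerbils may follow suit, so look for a rise in no-primary controls between day one and week five at fixed settings. Run that check before switching to ethyl cinnamate, which can keep mouse samples stable for several weeks. For now, clear within a week of your collaborator's session.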